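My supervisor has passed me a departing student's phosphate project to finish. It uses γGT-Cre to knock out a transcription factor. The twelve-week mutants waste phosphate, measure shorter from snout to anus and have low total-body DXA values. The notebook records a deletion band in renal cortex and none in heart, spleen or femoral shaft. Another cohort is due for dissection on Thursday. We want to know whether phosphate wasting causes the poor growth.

Thursday's collection sheet needs spine on it. A clean femoral shaft cannot clear the vertebrae or cord, because they develop from other tissues and γGT-Cre can excise in spine alone among the skeletal sites sampled.

Before dissection, I'll radiograph everyone, however straight they look, and count fused or wedged vertebrae and curled tails per genotype. Such vertebral defects could alter both length and DXA regardless of phosphate. Future litters get tail checks at birth.

From several mutants, including any crooked ones, I'll put lumbosacral vertebrae, cord, tail vertebrae, femur, cortex, gut and endocrine glands into separate tubes for excision PCR. Muscle will cover germline deletion.

A spinal band would put our two headline measurements in doubt. I'd lean on femoral length and density alongside phosphate, PTH and FGF23, then propose reporter mapping and a second tubule driver.

That band wouldn't prove harm, since those cells may never express our factor, and phosphate could still matter. With evidence from only one other gene, I need to check ours directly.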